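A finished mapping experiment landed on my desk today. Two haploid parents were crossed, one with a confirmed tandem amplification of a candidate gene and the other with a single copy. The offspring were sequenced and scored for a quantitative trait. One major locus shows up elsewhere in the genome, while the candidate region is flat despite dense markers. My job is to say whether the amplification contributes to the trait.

Ordinarily I would read the answer from the scan, but markers only track ancestry. Arrays can change size between unchanged flanks, and lost copies can conceal a real effect.

So I will count copies in every phenotyped offspring, dividing deduplicated depth over the repeat by depth over single-copy flanks, ideally from the assayed culture. Then I will regress the trait on copies within each major-locus genotype, since perhaps only one background responds, and report both slopes with confidence intervals. Until then, I can only say that no haplotype effect was detected.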